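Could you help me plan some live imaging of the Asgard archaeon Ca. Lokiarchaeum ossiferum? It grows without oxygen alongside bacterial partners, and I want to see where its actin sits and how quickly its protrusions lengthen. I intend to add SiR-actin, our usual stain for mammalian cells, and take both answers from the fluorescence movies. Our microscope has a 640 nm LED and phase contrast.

Change the stain, and make two sets of movies. In living L. ossiferum, SiR-actin and FastAct_X barely stain, whereas the original far-red FastAct labels actin in cell bodies and moving protrusions. However, protrusions in FastAct movies of this species grow very roughly half as fast as unstained ones. Whether the probe itself causes that difference is unsettled.

To locate actin, dilute FastAct stock 1:1,000 into the culture and seal it in an oxygen-free glass chamber. Skip poly-L-lysine coating, which slows these cells' protrusions and migration. Incubate for at least three hours, then image every 10–30 seconds at 640 nm, with 25% LED power and 50 ms exposures. Accept the signal as actin only if the bacterial partners and a probe-free sample stay dark.

This probe choice is for L. ossiferum. For another organism with divergent actin, compare all three probes against actin antibody staining first.

For your growth rates, fill a second uncoated, anoxic chamber with unstained culture, film it by phase contrast, and report the length gained per minute from those movies.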